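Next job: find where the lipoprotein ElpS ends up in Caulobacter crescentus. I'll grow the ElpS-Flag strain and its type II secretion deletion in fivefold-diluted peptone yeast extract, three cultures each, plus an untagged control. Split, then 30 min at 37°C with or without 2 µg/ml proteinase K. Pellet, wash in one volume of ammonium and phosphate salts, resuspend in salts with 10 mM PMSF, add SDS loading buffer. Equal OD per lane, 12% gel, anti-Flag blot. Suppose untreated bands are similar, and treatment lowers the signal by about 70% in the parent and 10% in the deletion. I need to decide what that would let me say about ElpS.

Proteinase K does not cross an intact outer membrane, so signal lost from whole cells measures how much tagged protein is accessible from outside. Similar untreated bands show that the strains hold comparable amounts of cell-associated ElpS, and the untagged control establishes the band's identity. The difference between 70% and 10% therefore concerns accessibility.

One possible artefact is digestion after lysis, because proteinase K remains active in SDS. However, the starting concentration is only 2 µg/ml, pelleting and washing should lower it by roughly a hundredfold or more, and 10 mM PMSF is added before the detergent. Any surviving enzyme would also attack ElpS in both lysates. The small loss in the deletion leaves little room for this effect.

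Another possibility is that the outer membrane becomes leaky at 37°C or during handling, exposing periplasmic ElpS. To explain the result, most parental cells would have to admit a protease of about 29 kDa while identically treated mutants stayed sealed. These conditions are mild, most protease is removed before the salts wash, and protection in the deletion argues against general damage. Reprobing for a protease-sensitive periplasmic protein would test this directly, but such extensive leakage confined to the parent is unlikely.

The result would support the conclusion that most cell-associated ElpS-Flag, roughly 70% under these conditions, is exposed at the cell surface, and that its exposure depends largely on type II secretion. In the deletion, ElpS is still made but remains protected, presumably inside the envelope. The parent's remaining 30% could be internal, shielded or incompletely digested, and the deletion's 10% loss may be within blot variation. The assay does not establish which membrane holds the protected pool, whether the machinery transports ElpS directly, or whether some is also released into the medium.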